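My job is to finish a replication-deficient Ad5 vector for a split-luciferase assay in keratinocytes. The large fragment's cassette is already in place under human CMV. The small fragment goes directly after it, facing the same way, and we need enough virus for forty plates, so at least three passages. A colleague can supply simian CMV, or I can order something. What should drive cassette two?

Borrowing would create an imperfect repeat with a gene in the gap. Over many replication cycles, repeats can collapse into one copy and take the gap with them, probably by pairing wherever a short sequence has been conserved.

I'd be left with virus that grows well and supplies only the small fragment. Dim wells would then suggest that my proteins don't interact.

It's tempting to trust a mere 61% identity, but human and simian CMV can recombine regardless, and the gene between can be practically gone in three passages. Thin as the evidence is, a diverged homologue isn't a safe choice.

I'll order human EF1α and give that cassette a different polyadenylation signal. Before plating, I'll digest purified final-stock DNA next to the plasmid and check that the large fragment's gene is undiminished against the backbone.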